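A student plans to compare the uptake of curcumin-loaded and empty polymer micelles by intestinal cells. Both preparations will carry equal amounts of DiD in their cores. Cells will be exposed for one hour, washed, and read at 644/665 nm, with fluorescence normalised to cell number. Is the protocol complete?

The factor under study is in direct contact with the probe. Such a factor can move the reading without moving the process, as when blue light raises peroxide in yeast but bleaches the red sensor meant to show the rise. Should curcumin weaken DiD's emission, normal uptake of loaded micelles would be scored as poor.

Well-separated spectra are no guarantee against this. In perfluorocarbon nanoemulsions, curcumin dims DiD by an unknown mechanism, while the very similar DiR is essentially spared. Whether micelles behave likewise needs testing.

The student should first prepare otherwise identical loaded and empty micelles with each dye, and read them without cells across the working concentrations at fixed gain. A dye is suitable if its blank-subtracted readings match within batch variation. If neither does, each preparation needs its own standard curve.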